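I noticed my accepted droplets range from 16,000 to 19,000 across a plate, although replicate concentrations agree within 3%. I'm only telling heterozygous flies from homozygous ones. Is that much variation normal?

Yes, that's normal, and 16,000 to 19,000 accepted droplets is a good plate. The count varies because some droplets are lost in transfer and the reader rejects others on size or shape. Concentration is calculated from the fraction of droplets that are positive, so reading a few thousand fewer doesn't bias it and barely affects precision.

Your replicates agree within 3%, while one copy versus two is a twofold difference, so you have plenty of margin. Assuming you're measuring an insert against a two-copy autosomal reference, expect a ratio near 0.5 for heterozygotes and 1.0 for homozygotes. Call genotypes from that ratio, since it cancels out differences in DNA yield between flies.

I'd only repeat a well if it has fewer than 10,000 droplets, poorly separated clusters, or a ratio stranded between genotypes, around 0.65 to 0.85. A known heterozygote, a known homozygote and a no-template control on each plate make those cases easy to judge.

If counts ever slide toward 10,000, look at the transfer first. Draw up the 40 µL slowly, dispense it gently down the wall of the well, and seal and cycle promptly. For now, carry on as you are. With agreement this good, one well per fly is enough for routine genotyping.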